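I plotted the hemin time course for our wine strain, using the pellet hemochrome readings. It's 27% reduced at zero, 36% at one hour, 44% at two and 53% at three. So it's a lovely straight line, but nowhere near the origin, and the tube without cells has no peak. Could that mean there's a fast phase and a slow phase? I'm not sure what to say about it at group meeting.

It could, but it may also be one steady phase on top of a background created during extraction. Check how much pyridine touches the cells, because the usual 40% reagent inflates the ferrous signal, probably by releasing reductants such as glutathione. Your cell-free tube has none of these, so it can't rule that out. The next possibility is that your zero really includes several minutes of handling, but at the observed rate, 27% would take three hours. A true fast phase is possible, though these points can't demonstrate one.

The quickest test is to extract cells that have never seen hemin, clarify the liquid, then add a comparable amount of hemin and scan over twenty minutes under your usual conditions. If the 557 nm band appears, the extract alone is reducing it. Also leave identical time-zero pellets in the reagent for 2, 10 and 20 minutes, to see whether the intercept grows with extraction time.

If so, use 10% pyridine in 0.2 M NaOH for one to two minutes, cold and identically timed, and raise it to 20% only after removing the cells, checking recovery and making new standards. A sizeable intercept can remain even then, so report the slope as your activity. If both tests are negative, sample closely over the first ten minutes alongside ice-cold cells, and confirm any burst from the Soret shift without pyridine. Check total heme per pellet too, because changing binding can shift the percentage.

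At group meeting, I'd show the uncorrected data without forcing the line through zero and say, "Apparent reduction rises by about 8.6 percentage points per hour. The 27% intercept may be a fast phase or arise during extraction, and I'm testing that, including whether any background stays constant over the three hours."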